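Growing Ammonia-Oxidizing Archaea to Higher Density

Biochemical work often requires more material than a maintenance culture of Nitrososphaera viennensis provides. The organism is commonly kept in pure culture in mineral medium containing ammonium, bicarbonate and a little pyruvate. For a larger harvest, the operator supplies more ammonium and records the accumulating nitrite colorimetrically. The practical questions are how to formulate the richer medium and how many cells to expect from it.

Raise pyruvate together with ammonium:

Pyruvate supplied (mM) ≥ 0.5 × cumulative ammonium supplied (mM).

Include every feed. A culture started with 2 mM ammonium and later given another 6 mM requires at least 4 mM pyruvate.

Holding the supplement constant seems reasonable for an organism that fixes CO2. However, pyruvate is spent in removing the peroxide the cells generate, so demand increases with the ammonia oxidized. An undersupplied culture may cease dividing yet continue making nitrite. Converting its final nitrite to biomass can overstate the harvest by half or more.

Determine the yield during early growth as the change in cell density divided by the change in nitrite, typically 3–3.5 × 10⁷ cells/mL per mM. Continue counting until harvest. If density levels off as nitrite rises, restore the pyruvate ratio and confirm by counting that growth resumes. When an undersupplied culture cannot be counted, plan on its last measured density.

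The ratio rests on limited evidence and may be unnecessary where catalase or partner organisms remove peroxide. Because pyruvate favors bacterial contaminants, also check purity.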